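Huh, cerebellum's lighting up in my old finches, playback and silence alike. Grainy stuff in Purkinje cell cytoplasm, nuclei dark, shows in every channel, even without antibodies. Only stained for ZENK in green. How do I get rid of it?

That's almost certainly lipofuscin, the autofluorescent pigment that accumulates in aging neurons, and Purkinje cells collect a lot of it. Sudan Black B is the cheap, reliable fix. ZENK is nuclear, so those granules aren't signal.

1. Make 0.1% Sudan Black B in 70% ethanol, stir for a couple of hours in the dark, and filter just before use to avoid black specks.

2. Finish the immunostaining, mount the sections and let them adhere. For existing slides in aqueous mountant, soak the coverslips off in PBS.

3. Dip briefly in 70% ethanol, then stain for 5 to 10 minutes. Go up to 0.3% if granules persist.

4. Rinse quickly in 70% ethanol, wash well in PBS without detergent, and coverslip in aqueous medium. Xylene and detergents strip the dye.

Try it first on spare cerebellum alongside a section with known ZENK, such as NCM from a playback bird, because quenching can dim real signal too. Pick the shortest treatment that works and use it on every bird.

Sudan Black adds some red and far-red background, so TrueBlack is a better choice if you plan to add labels there. To avoid ethanol, try 1 to 10 mM copper sulfate in 50 mM ammonium acetate at pH 5 for 10 to 60 minutes, although it may quench less completely. Changing fluorophore won't help much with such broad emission, and neither will borohydride.

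You may be able to use your current slides without any treatment. Image the empty red channel along with the green, then exclude anything bright in both, since real ZENK will be green only. Counting only within nuclear outlines, with DAPI if you have it, cleans things up further.

If the oldest birds are still unmanageable, stain a spare series from all the birds with DAB, which sidesteps autofluorescence altogether.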